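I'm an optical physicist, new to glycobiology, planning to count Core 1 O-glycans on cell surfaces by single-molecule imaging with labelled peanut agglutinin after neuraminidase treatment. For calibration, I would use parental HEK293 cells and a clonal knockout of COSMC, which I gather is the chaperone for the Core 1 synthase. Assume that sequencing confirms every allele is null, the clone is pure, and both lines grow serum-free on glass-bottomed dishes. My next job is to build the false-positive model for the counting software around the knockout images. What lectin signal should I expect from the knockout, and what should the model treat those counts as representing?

Without COSMC, the Core 1 synthase largely misfolds and is degraded, leaving O-glycans as Tn or sialyl-Tn. Peanut agglutinin binds these poorly, even after desialylation, so I expect a large fall in signal. A pure, fully null clone excludes surviving wild-type cells, and serum-free growth removes adsorbed serum glycoproteins as a source.

Does that make every remaining spot false? The deleted gene encodes the chaperone, while the catalytic enzyme, C1GALT1, is still being translated. If a small fraction folds unaided and reaches the Golgi, it will make authentic Core 1. An amount that looks like zero in a bulk assay could be readily countable with single-molecule sensitivity, and sequencing cannot exclude it.

The lectin also recognises a sugar structure regardless of its carrier. Terminal galactose linked to GalNAc occurs on some glycolipids, which do not depend on COSMC, and neuraminidase exposes other galactose termini that can bind weakly. Sticking to glass adds a further contribution. Training on the knockout as a true zero would lump all of these together and risk teaching the software to discard real, sparse Core 1.

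I expect a signal far below parental but above the instrument background. I am confident that it will be nonzero, though much less sure how much will be authentic Core 1. The model should treat those counts as a mixture of detection background, off-target binding and possible residual Core 1, making them an upper bound on false positives.

To calibrate the false-positive term itself, I would use an identically treated C1GALT1 knockout, which removes the enzyme while retaining the other classes of binding site. Any reproducible excess in the COSMC knockout would then be my estimate of residual Core 1.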